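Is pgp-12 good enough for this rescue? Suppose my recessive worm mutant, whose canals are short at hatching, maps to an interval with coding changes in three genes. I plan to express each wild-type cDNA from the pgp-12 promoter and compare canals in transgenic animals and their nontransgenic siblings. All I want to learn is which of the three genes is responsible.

A rushed write-up would go wrong if it turned this rescue into a claim about where the gene works. Existing pgp-12 reporters are also on in other embryonic tissues, so locating a gene's action calls for a driver checked at the relevant stage, or for mosaics.

You are only asking which gene it is, though. A cDNA that restores the canals answers that whichever cells make the product, so you need neither embryo imaging nor a new promoter. Inject your three pgp-12 constructs, score a few independent lines each, and pursue the one that rescues.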